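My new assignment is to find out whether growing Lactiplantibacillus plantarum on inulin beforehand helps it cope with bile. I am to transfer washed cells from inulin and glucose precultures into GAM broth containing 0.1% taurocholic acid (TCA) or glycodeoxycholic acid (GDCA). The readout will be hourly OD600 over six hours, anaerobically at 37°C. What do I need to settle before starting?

I would normally copy one concentration across both salts and get on with it. What stops me is that 0.1% GDCA may slowly solidify GAM. I can't treat that as more than an informal observation, but if it happens here, my late readings won't be a trustworthy measure of growth. I could credit inulin with a difference that belongs to the medium.

I have a reasonable starting point. Lactobacillus paragasseri JCM 5343 can be followed for six hours in GAM with 0.05% GDCA or 0.1% TCA. Whether that carries over to my species and our bottles of reagent is an open question, and it costs a day to answer.

I'll make four media: plain GAM, GAM with 0.05% GDCA, GAM with 0.1% GDCA, and GAM with 0.1% TCA. Each gets a sterile tube and one tube for each preculture at the real inoculum density. That makes twelve tubes, which I'll incubate anaerobically at 37°C and tilt hourly for six hours. If only tubes with cells thicken, any new strain will need the same check.

During the real run, I'll make sure each culture still flows and pipettes normally at hour six. I'll look separately for precipitate, because even a fluid culture can have its OD600 raised by particles. Both precultures must receive the same GDCA dose. If that is 0.05%, I'll put the concentrations on the figure so nobody reads GDCA and TCA as equal challenges.

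If the project needs 0.1% or more and the broth won't stay liquid, I'll pour MRS agar with 0.1%, 0.25%, 0.5% and 0.75% bile salt. After five anaerobic days at 37°C, I should see growth on a bile-free control and a clear yes or no at each dose. That would sacrifice the kinetics.

I'll pencil in 0.05% GDCA, raise it to 0.1% if the pilot stays fluid there, and reduce it if both doses thicken.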